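A water tester would naturally assume that a brown well in a Legiolert tray contains Legionella pneumophila. Yet other bacteria can give the same signal. When one of them settles in a tap, the inflated counts keep returning and resemble contamination that resists treatment.

A neuroscientist might likewise trust the G42 mouse line, which lights up fast-firing inhibitory neurons in the neocortex. In the smell-processing piriform cortex, it lights up slower cells instead. Both signals earned their names in one setting and answer to something else in another.

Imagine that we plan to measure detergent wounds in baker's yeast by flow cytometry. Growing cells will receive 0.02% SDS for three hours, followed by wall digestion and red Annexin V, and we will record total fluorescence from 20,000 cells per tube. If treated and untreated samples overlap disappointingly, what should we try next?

Here too, one signal is being trusted to identify its own source. The counterpart of the stray bacterium is the bud scar, left by an earlier division, where even untreated yeast expose the lipid that Annexin V binds. A cytometer adds scar and wound together, so healthy mothers could pass for casualties and blur a real effect. Whether this explains the overlap needs checking, and because one cell can carry both signals, the check must show location.

Move to a microscope, add Calcofluor white to reveal chitin, and image through each cell. Untreated patches should lie mostly on rings, which are scars. Count cells with patches elsewhere, including on chitin spots, which mark wounds. For confirmation, compare DAPI entry into undigested cells from both cultures with and without 20 mM EGTA. Unless calcium is tied up this way, most wounds appear to close too soon to admit much dye.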